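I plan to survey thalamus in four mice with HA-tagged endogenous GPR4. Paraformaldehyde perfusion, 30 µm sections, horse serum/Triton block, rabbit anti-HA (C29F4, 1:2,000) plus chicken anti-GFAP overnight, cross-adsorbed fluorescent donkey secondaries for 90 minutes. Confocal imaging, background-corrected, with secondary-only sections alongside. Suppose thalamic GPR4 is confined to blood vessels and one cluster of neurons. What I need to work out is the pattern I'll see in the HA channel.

I start from the fact that the tag is on endogenous GPR4, so specific staining should follow the receptor's own distribution. What I need to weigh is whether anything would add to that pattern or hide part of it.

My first thought is that the anti-HA antibody could bind a native brain protein and label cells that lack GPR4. Secondary-only sections would miss this, and background subtraction would not remove a cell-shaped signal. To change the picture, though, that binding would have to rival the real signal in particular thalamic cells. C29F4 is a monoclonal against a non-mouse epitope, is widely used on fixed mouse brain, and is well diluted here, so I have no good reason to expect that. An untagged mouse stained alongside would be the direct check before assigning any unexpected cells to GPR4.

I also wonder about false vascular signal, since vessels can retain mouse IgG and are wrapped by astrocyte endfeet. Perfusion removes most blood, the primaries are rabbit and chicken, and the secondaries are cross-adsorbed, so IgG or GFAP should contribute little with well-separated channels. The secondary-only sections would reveal IgG binding or autofluorescence.

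Finally, an endogenous GPCR can be scarce, and thin endothelium offers little material to image. That could make the labelling faint or patchy, but overnight incubation of permeabilized 30 µm sections with a high-affinity antibody gives it a reasonable chance of detection.

I therefore expect the HA channel to show thin, branching vessel profiles, appearing as rings in cross-section, plus one cluster of labelled neurons with membrane or punctate cytoplasmic signal, possibly extending into their processes. The remaining thalamus should be near background. GFAP-positive endfeet may closely border the HA-positive vessels, but astrocyte cell bodies should be negative.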